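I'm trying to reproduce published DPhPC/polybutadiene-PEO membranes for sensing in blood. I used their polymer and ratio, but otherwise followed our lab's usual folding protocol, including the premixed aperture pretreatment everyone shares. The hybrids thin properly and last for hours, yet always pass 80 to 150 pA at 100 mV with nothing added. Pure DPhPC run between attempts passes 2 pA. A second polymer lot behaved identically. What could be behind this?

My best bet is the shared pretreatment, so check whether it contains silicone oil. Hexadecane/silicone oil seals pure DPhPC well but can leave DPhPC/PBD-PEO hybrids leaky, while hexadecane alone suits both. Your hybrids seal at about 1 GΩ against 50 GΩ for DPhPC, which fits. The oil stays behind as the rim supporting the membrane, so refolding or changing polymer lots won't help. Whether it disturbs the seal or the polymer packing is unclear. A communal bottle can also concentrate or pick up contaminants, so your control doesn't clear it.

Make a fresh pretreatment in clean glass, matching the paper's oil, carrier solvent, concentration, volume and drying time. If those aren't given, use 1 to 2 µL of 4% v/v hexadecane in pentane per side and dry for at least two minutes. Start with a chamber and film free of silicone residue. Sensitivity may vary with polymer and ratio, so compare three hybrids from one blend stock and three DPhPC membranes with each pretreatment. If only the hybrids on the shared mixture leak, that settles it.

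The next suspect is the spreading solution, since leftover chloroform or poorly dissolved polymer can give defective monolayers. Check whether the published ratio is by mass or moles, combine the components in chloroform, dry under nitrogen and then vacuum for an hour, and redissolve in the paper's solvent. It should be completely clear. Allow ten minutes after spreading before you fold. A bad polymer batch is unlikely after two lots, though an impurity common to that supplier remains possible.

While testing, record capacitance and a current-voltage curve out to ±100 mV. A linear leak that doesn't track bilayer area favors the rim, whereas one that scales with area points to the blend. Flickering or a steep rise with voltage also suggests defects in the bilayer itself.

If neither change helps, run 25% polymer alongside the published ratio and use the highest fraction that seals below about 5 pA. Ask the authors for their exact pretreatment, aperture size and typical blank current, too. I'd fix this before adding blood, because subtracting the leak won't remove its noise or drift.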